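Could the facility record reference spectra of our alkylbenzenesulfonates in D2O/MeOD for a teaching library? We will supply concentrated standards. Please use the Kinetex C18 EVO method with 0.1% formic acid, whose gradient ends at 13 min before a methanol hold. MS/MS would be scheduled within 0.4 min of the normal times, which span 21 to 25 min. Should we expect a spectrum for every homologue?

Weaker signals in deuterated eluents should hardly trouble such concentrated standards. Our concern is that you are carrying times over to a new solvent for peaks that emerge after the composition stops changing. A steep gradient probably conceals differences between solvents that a constant eluent reveals, although the mechanism is unestablished.

All your homologues belong to that constant stage, so expect empty windows and no usable library entries. On this column, surfactants with a polar head and long apolar tail can leave up to about 10 min earlier in D2O/MeOD, bunched into sharper peaks near the gradient's end.

We propose acquiring from 11 min to beyond 25 min with an inclusion list, and looking first between 13 and 16 min. We will run your standards in both eluents and pair them by accurate mass, fragments and consistent movement of the series before narrowing any window.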